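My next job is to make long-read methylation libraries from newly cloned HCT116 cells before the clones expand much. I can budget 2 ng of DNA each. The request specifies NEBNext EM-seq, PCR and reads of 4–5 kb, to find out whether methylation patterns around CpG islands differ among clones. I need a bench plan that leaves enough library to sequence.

These fragments will be long and scarce, so denaturation needs my attention. Copying the usual 20% formamide at 85 °C would leave me with less library than about 67% at 80 °C.

Once the oxidized DNA is bead-purified, I want it in 6.6 µL of elution buffer plus 13.4 µL of formamide. I'll set the block to 80 °C, heat for 10 minutes and ice immediately. Diluted formamide doesn't stop APOBEC, so I'll go directly into a 100 µL deamination, at about 13% formamide, without cleaning up first.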